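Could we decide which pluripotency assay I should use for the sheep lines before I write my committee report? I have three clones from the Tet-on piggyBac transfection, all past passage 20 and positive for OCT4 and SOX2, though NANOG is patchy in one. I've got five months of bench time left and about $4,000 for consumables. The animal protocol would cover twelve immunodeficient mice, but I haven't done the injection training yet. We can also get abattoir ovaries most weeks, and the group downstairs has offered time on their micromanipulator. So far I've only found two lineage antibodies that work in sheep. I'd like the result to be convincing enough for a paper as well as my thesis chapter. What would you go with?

I'd go with teratomas, backed by embryoid bodies. Histology can show all three germ layers without sheep-specific antibodies, and it fits your time if you inject within a month.

1. Book training now, or ask facility staff to inject. Meanwhile, check karyotypes, mycoplasma and endogenous OCT4, SOX2 and NANOG by qPCR, on and off dox, since your staining may reflect the transgenes.

2. Inject four NSG mice for each of the two stronger clones, holding four for a repeat if nothing is palpable by week six. Use two to five million cells in 50% Matrigel per site, on both flanks if approved.

3. If the clones need dox to self-renew, even established grafts may regress without it. Give dox chow from two days before injection until grafts approach 10 mm, allowing roughly seven weeks, then withdraw for about a week. Timing in sheep lines is uncertain, so measure daily, collecting sooner if grafts shrink to 5 mm or approach your size limit. Dox-independent clones can have six to eight weeks off. Line up a veterinary pathologist early and test an antibody for the missing layer, since immature tissue may need staining.

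4. While waiting, make embryoid bodies from all three clones. Use your two antibodies and qPCR for two or three markers per layer, with abattoir fetal tissue as a positive control. This secures the chapter if the grafts fail.

Get quotes first, as mice, housing and histology could take $3,000.

Embryo injection is better only if your paper must claim chimeric contribution. Establishing it could consume all five months, and labeled cells in a blastocyst don't demonstrate differentiation, so I'd present it to the committee as future work.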